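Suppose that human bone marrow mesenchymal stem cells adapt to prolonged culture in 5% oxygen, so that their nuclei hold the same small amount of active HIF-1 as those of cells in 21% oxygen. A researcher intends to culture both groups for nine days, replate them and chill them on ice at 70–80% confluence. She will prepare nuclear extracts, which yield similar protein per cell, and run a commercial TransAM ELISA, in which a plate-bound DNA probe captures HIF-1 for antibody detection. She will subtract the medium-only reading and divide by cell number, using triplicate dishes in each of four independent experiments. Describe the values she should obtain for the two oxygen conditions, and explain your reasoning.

Your assay reports HIF-1 that can bind its DNA probe, so equal nuclear amounts should give equal signals per cell. Although an acute drop in oxygen stabilizes HIF-1α, your premise is that nine days of adaptation has removed that difference.

I would consider nonspecific binding, because a medium-only blank does not capture background from nuclear proteins. To register, though, those proteins must survive washing and also attract the detection antibodies. Their contribution could be a noticeable part of a small reading, but your extracts contain similar protein per cell, so it should add about equally to both groups. Creating a difference would require substantially stickier extracts in one condition, and nothing here suggests that. Wild-type and mutant competitor oligonucleotides would show how much signal is specific if you need that figure.

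Reoxygenation during harvest could also matter, since HIF-1α is degraded within minutes in warm, oxygenated cells. Prompt chilling slows this greatly, and here there is no hypoxic excess to lose. Just keep the replated cells at their assigned oxygen level until harvest.

You should obtain low, similar values for both conditions, probably only modestly above the blank, with a 5% to 21% ratio near one across the four experiments. Divide by the number of cells represented by the extract loaded in each well. That result would fit adaptation to a common basal level of active HIF-1, and it would not exclude a transient rise earlier in the nine days.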